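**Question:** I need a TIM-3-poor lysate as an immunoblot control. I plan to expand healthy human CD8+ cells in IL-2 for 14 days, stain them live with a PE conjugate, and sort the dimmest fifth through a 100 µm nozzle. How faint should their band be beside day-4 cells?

**Best answer:** You are selecting on the outside of a container and then assaying everything in it. Whatever a label cannot reach looks absent. In fish retinas, for instance, cells under residual eye jelly stain weakly, probably creating false gaps in cell maps. Your covering is the plasma membrane, so dim cells could give a strong band, and you might wrongly blame the blotting antibody.

In these cultures, surface TIM-3 can decline from day 4 to day 14 while total protein increases, with much of it intracellular. Don't count on a faint band. Before sorting, compare a surface-stained aliquot with one stained again after fixation and permeabilization, at both ages, and check the totals on a pilot blot. For your negative lane, use unstimulated Jurkat cells.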